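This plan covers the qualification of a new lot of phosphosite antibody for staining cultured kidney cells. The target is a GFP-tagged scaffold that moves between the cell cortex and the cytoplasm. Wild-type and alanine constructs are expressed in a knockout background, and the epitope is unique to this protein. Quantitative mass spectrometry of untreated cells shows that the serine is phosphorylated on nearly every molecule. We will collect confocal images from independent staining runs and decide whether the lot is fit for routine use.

The usual approach takes untreated wild type as the positive control, and its flaw is that the tag shows all of the protein while the antibody shows only the modified share. That matters when phosphorylation marks a brief stage, such as leaving a membrane. The brightest pool can then be blank, and validation may require trapping the transient form or staining a recognized aspartate mimic, whose epitope resists phosphatases.

Here nearly every molecule is phosphorylated in untreated cells, so the bright cortical pool must carry the epitope. We will therefore use the ordinary controls, without a trapping treatment or a mimic.

Untreated wild type will be the positive, and alanine and knockout cells will be the negatives. We will stain them together, image them at identical settings, and measure background-subtracted intensity and colocalization with GFP. Thresholds will come from these controls across independent runs. The lot passes if wild-type staining follows the tag and both negatives stay near background. A blank wild-type cortex counts as a failure and will prompt checks of the antibody, fixation and permeabilization.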